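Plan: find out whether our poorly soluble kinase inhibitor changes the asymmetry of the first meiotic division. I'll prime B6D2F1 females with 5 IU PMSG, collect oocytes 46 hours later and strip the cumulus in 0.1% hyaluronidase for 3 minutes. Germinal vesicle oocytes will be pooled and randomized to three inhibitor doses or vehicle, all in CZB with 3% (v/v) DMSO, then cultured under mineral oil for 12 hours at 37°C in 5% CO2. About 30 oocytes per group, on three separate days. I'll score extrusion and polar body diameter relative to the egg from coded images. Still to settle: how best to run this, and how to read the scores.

If I got this wrong despite well-matched groups, I would suspect what every drop shares: 3% DMSO. That is about 0.4 M, roughly thirty times the usual vehicle level, for the whole of maturation. Asymmetry depends on actin-driven spindle migration and cortical polarization, which DMSO at a few percent can disrupt in mouse oocytes. My controls could extrude at a respectable rate yet make oversized polar bodies or divide almost symmetrically. That is likely enough to mask an inhibitor effect or create one that exists only in compromised cells.

I also wonder about the oil. If poor solubility reflects lipophilicity, a large oil volume could drain the inhibitor from small drops and give a false negative.

So I would not run this as written. I would reduce DMSO to about 0.1%, using a stronger stock or lower doses, check for precipitation, add a solvent-free group and culture without oil in humidified wells. I would score extrusion separately from diameter ratio, count two-cell-like oocytes as symmetric divisions, and recheck at 16 hours for delay. Only if vehicle matches solvent-free medium would I read a dose-dependent size shift as the inhibitor's effect on normal asymmetry.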